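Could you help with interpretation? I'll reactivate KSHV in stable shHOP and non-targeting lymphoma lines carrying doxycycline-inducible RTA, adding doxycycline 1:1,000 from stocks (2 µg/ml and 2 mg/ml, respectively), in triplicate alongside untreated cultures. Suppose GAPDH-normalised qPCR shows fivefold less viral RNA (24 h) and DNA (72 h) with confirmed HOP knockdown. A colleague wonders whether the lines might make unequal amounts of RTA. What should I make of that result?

Let's start with what each line receives. At 1:1,000, the 2 µg/ml stock gives the shHOP cells 2 ng/ml doxycycline, while the 2 mg/ml stock gives the controls 2 µg/ml. We have a thousandfold difference in inducer.

Inducible RTA systems were built to compare one line with and without doxycycline. When we extend that to two lines, we rely on both switches being driven equally, usually near saturation. Roughly speaking, 2 µg/ml is saturating, whereas 2 ng/ml sits low on the response curve. So your colleague's concern is well founded, and the effect could easily be fivefold or more. Less RTA means less lytic RNA at 24 hours and less viral DNA at 72 hours. GAPDH only corrects for input, untreated cultures only give us the baseline, and confirming knockdown says nothing about induction.

As written, the likeliest explanation is that we underinduced the shHOP line, so we can't credit the drop to HOP. Let's check whether the stock unit is a typo, then treat both lines from one 2 mg/ml stock and measure RTA early, using a transgene-specific assay or tag. If induction matches and the fivefold deficit persists, we have evidence that HOP supports lytic reactivation.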